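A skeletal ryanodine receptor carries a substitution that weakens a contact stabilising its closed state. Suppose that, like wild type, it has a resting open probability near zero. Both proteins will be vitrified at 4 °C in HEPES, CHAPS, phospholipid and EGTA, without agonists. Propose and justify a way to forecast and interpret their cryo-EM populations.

Model answer: The forecast must carry over into a medium dominated by a supposedly passive component. Slight chemical preferences become important at high concentration, especially with a susceptible partner. Thus pyridine serves well as the solvent for many phosphate couplings, yet consumes particularly reactive sugars by attacking them itself.

The chemistry differs here, but CHAPS is likewise in excess, and the mutant is susceptible. This preparation is known to lean towards opening, probably because of the detergent. Resting recordings, in which both channels are nearly silent, could therefore badly underestimate the mutant's open population.

The preparation should be counted as a possible activator, able to leave the mutant mostly open while wild type remains closed. Base the forecast on bilayers mildly stimulated with 2 mM ATP at 40 nM free calcium. A much stronger mutant response makes an open majority plausible, although mutations differ and a pilot dataset is needed. Match detergent, buffer, grid support and processing, and assign states from the inner helices and gate radius. Interpret the mutant's fractions only against wild type, expecting the same order as in stimulated bilayers but different values.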